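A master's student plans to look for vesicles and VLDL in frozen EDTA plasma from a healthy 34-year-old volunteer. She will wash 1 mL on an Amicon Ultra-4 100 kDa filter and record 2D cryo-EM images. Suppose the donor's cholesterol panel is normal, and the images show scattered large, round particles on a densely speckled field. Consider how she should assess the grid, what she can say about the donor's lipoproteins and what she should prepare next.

A quick verdict of "bad grid, no LDL" would misjudge both the specimen and the donor.

**1. Does the speckling justify rejecting the grid?**

It does not. Human plasma prepared this way has a highly granular background, against which VLDL is discernible and LDL is indistinct. This is known from limited observation by eye. The grid remains workable for detecting VLDL, though some particles may be missed.

**2. Does the donor have little LDL?**

The images cannot establish that. Everything in the ice is superimposed, and retained proteins probably mask the small LDL particles. Crowded HDL and LDL, or losses to the filter or carbon, are other possible causes.

**3. What should she prepare to see vesicles and VLDL clearly?**

She should use size exclusion chromatography, which clears the background and recovers both together. It is designed to remove LDL, so it cannot provide an LDL count. She should apply 0.5 mL of plasma to a 35 nm qEVoriginal Gen 2 column in DPBS, pass 2.9 mL, collect four 0.4 mL fractions and image the second.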